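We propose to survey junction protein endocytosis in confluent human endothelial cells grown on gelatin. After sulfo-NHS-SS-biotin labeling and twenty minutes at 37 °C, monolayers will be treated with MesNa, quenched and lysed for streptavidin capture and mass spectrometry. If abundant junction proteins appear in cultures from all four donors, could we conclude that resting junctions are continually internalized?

The inference rests on detecting something after its main reservoir has supposedly been cleared. When the reservoir is large, a small uncleared share can produce that result, and do so reproducibly. Here, junction proteins that retain biotin at the surface would be captured with any endocytosed ones. Stable junctions could therefore appear to turn over in every donor.

For endothelium this is only a suspicion. Even in HeLa cells, findings vary, with laboratories leaving anything from under 0.1% to about 2% of the label. The applicants should measure their own residual in stripped monolayers that were never warmed, together with uptake at twenty minutes.

If the residual is a substantial part of the warmed signal, they should try masking it on intact, chilled cells with free streptavidin (25–50 µg/mL, 30 minutes), washing extensively before lysis. Support for this block comes from one group, so it needs titrating here: cold controls should match unlabeled cells while intracellular staining persists. I would accept internalization only for proteins that remain well above background after an identically processed never-warmed control is subtracted from each peptide.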